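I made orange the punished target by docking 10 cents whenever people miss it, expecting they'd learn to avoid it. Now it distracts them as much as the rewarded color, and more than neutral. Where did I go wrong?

You penalized missing orange, so finding it saves 10 cents, which probably trained people just as a reward would. The fix depends on your goal.

1. To make attending to orange costly, have correct responses lose 10 cents 80% of the time and win 10 otherwise. Reverse that for the rewarded color, and score all errors and timeouts as zero. People largely keep responding, but equate learning opportunities by always presenting the color with the fewest correct responses, breaking ties randomly. Ask afterward what determined payment and whether they deliberately skipped orange. This may remove the extra distraction without producing avoidance.

2. To train avoidance, make orange a frequent distractor that is never the target and predicts no change in payment. Fining looks at it can backfire by making it more important.

Check your training logs first. If orange responses sped up like rewarded ones and penalties were rare, people were mostly experiencing successful escapes. Pilot the revision with new participants, because the learned bias can persist.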